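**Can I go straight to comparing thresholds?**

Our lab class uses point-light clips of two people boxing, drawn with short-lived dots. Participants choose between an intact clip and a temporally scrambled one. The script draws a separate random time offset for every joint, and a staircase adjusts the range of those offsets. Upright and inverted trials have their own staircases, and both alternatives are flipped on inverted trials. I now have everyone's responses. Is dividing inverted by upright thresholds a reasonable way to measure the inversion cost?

**Best answer**

Yes, that analysis suits your stimulus.

The time to worry is when a script moves each arm or leg through time as one piece. Each limb then keeps its natural internal motion, and the scrambled figure probably still looks human. Upright and inverted thresholds come out about equal, even in people who perceive biological motion perfectly well.

You say that every joint gets its own offset. Shoulder, elbow and wrist are therefore already out of step with one another, which is the kind of disruption that reveals an inversion cost. You have no reason to rebuild the clips or collect the data again. Reusing one set of offsets across limbs probably matters mainly for matching a whole-limb control, and your question does not call for one.

Fit accuracy against scrambling strength for each participant and orientation, and read off the 75 percent correct points. Divide inverted by upright within each person, then summarize the ratios with a confidence interval. A ratio reliably above one is an inversion cost, and you can interpret it in the ordinary way.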